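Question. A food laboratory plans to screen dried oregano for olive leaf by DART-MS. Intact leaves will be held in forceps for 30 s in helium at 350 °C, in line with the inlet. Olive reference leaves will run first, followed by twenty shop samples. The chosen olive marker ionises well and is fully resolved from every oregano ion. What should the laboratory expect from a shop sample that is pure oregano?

Model answer. Confusion between overlapping plant peaks is the obvious concern, but the marker is resolved. More important is that a brittle object will sit uncovered in hot gas flowing towards the detector. Heat weakens such material, the flow carries fragments away, and whatever lodges downstream can go on releasing compounds during later measurements.

Here the olive references can scorch and leave debris in the inlet before any oregano arrives. Pure oregano may therefore show the olive marker, and an honest product could be reported as adulterated. The size of that false signal cannot be predicted from the plan.

Intact dried leaves can contaminate a DART inlet just as loose powders can, so both should be enclosed. Wearing gloves, fold a 7 cm disc of cellulose filter paper in half twice, put 10 mg of leaf in the tip, and clamp the cone shut. Fix the tip on the gas axis, with the holder outside the stream. The paper retains solids while desorbed compounds pass through. Run an empty cone first and another after the references, and confirm that the olive marker is absent before starting the shop samples.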